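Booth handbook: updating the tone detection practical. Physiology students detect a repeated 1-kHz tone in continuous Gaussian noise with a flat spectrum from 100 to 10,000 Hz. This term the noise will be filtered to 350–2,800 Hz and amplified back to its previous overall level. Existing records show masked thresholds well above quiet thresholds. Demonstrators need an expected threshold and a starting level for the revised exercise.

Use the ordinary energy calculation.

1. Identify the masker. Narrowing to three octaves around a signal can cost roughly 20 dB when the masker consists of a few randomly changing tones, because listeners can no longer easily pick out the signal. This practical uses steady Gaussian noise, which offers no separate tones to confuse with the target. Power within the auditory filter governs detection.
2. Calculate the rise in spectrum level. Use widths in hertz, because the noise is flat per hertz: 10 log10(9,900/2,450) is about 6 dB.
3. Add 6 dB to the expected threshold. The new band still covers the auditory filter at 1 kHz, so the required signal-to-noise ratio should stay about the same.
4. Raise the starting level by 6 dB as well. This preserves the easy opening trials, and no further allowance is needed.
5. Verify the headphone output on the coupler, because the prediction assumes that overall level was restored. Then run the practical as usual.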